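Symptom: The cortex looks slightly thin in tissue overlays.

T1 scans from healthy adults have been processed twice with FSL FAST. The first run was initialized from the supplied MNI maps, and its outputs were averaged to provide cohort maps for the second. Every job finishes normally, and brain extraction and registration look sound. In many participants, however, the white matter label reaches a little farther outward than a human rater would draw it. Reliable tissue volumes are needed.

Redo the first segmentation with no priors, using bias-corrected, extracted brains in native space. MNI initialization is a likely cause, since it can expand white matter similarly across participants, and cohort averages pass some of that error along.

Next, replace the cohort maps. Divide participants into five- or ten-year age bands. For each band, match gray matter intensities, align rigidly to MNI and average, then refine through progressively finer nonlinear registration and averaging until the root mean square change plateaus. Transform the new partial volume maps into that template and average by tissue.

Register these priors back to each brain and rerun FAST with `-A`, the `-a` transform and `-P`. Omitting the last flag restricts them to initialization, where age matching may bring no benefit.

Verify the repair on held-out, manually labeled scans, using Dice overlap and signed volume differences for each tissue. Include prior-free and MNI-seeded runs for reference. Expect any gain over prior-free results mainly in gray matter. Evidence is sparse for older adults, and diseased brains or other software require separate validation.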